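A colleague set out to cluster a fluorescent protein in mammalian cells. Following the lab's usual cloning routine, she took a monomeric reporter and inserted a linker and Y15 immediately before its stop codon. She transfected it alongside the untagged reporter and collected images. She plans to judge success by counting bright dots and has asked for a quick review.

The construct should be revised first, because Y15 can assemble poorly as a protein's final segment. She should place it at the N-terminus or follow it with HA. That advice rests on little evidence, so she should test both against her original at comparable expression. Even then, dot counting could miss success, since puncta seem to need a cargo that oligomerizes. She should also measure fluorescence anisotropy. In diffuse cells, a clear drop relative to the untagged reporter suggests small clusters, whereas no change points to failed assembly.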